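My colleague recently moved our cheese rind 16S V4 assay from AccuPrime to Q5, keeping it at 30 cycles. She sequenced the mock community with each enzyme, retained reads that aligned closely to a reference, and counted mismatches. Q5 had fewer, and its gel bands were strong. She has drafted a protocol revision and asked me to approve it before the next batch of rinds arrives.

Base errors and chimeras arise by different routes, so an enzyme can do well on one and badly on the other. Her check addresses miscopying, most of which denoising removes. By retaining only close matches, she discarded much of the evidence for chimeras, which form when incomplete products extend on another species' template. Q5 can make several times more than AccuPrime, and callers leave many in the data. Support for that ranking is limited, but her own files can test it.

Before approving, I would ask her to restore the discarded reads and construct all two-parent chimeras of the mock references. She should flag each read lying at least three bases closer to a chimera than to any single reference, and report flagged reads as a percentage of the total. Next she should recalculate errors on unflagged reads, before and after denoising, and record how many flagged reads our caller finds.

After repeating this at fewer cycles, with rind extracts alongside, we can decide on chimeras, denoised errors and usable yield. Until then, we should keep AccuPrime.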